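A cytometrist would naturally assume that a Rorc reporter-positive cell with no T cell receptor staining is an innate lymphoid cell. From my reading, it often isn't. T cells carry the reporter, greatly outnumber the intended cells, and sometimes show too little receptor to be excluded.

I also read about removing neutrophils with anti-Ly6G. In allergically inflamed lungs, many eosinophils bear that marker and can fall as well, probably through direct depletion. Their functions then look like neutrophil functions. Both methods trust a label beyond its limits, and both need the cells identified some other way.

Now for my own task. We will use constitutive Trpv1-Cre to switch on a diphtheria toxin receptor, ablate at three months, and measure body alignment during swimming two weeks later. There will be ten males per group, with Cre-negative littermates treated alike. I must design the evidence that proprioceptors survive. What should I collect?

My lesion also rests on a single label, which will take any bystanders that share it. Trpv1-Cre stands where Ly6G does, and proprioceptors where the eosinophils do. If I miss their loss, I'll give pain neurons credit for keeping the body aligned. The reporter is the closer match in one respect, because it records a cell's history. Waiting until adulthood won't protect cells that switched the receptor on as embryos.

The analogies can't tell me where to look. It is known, though, that embryonic Trpv1 marks proprioceptors supplying back muscles and contacting the median motor column. Those serving limbs have a different molecular identity, so their survival proves too little.

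I'll keep T6-T9 and L3-L4 ganglia apart and count cells positive for both parvalbumin and Runx3. I'll stain erector spinae and gastrocnemius for VGLUT1 and neurofilament, counting innervated endings in matched regions. In the cord, I'll count VGLUT1 boutons by motor column, and claim sparing only if the back measures hold up too.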